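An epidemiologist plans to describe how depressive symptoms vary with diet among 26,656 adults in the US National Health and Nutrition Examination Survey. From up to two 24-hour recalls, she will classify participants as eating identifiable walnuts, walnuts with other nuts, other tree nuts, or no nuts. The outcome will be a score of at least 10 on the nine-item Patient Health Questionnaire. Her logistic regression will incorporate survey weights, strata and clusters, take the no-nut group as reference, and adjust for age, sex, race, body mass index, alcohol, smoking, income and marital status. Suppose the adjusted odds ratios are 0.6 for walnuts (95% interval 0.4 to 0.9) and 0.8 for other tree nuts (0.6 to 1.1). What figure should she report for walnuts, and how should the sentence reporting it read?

If I imagine her sentence proving wrong despite a correctly specified survey model, the first thing I suspect is the reference group. People who eat nuts may exercise more, have more education or eat better generally, and her covariates capture that only partly. Depression can also change what people eat. If the 0.8 for other tree nuts reflected only such differences, the remaining walnut ratio would be about 0.75, so they could account for a fair share of the association. That would matter for a claim that walnuts prevent depression. But she aims to describe how symptoms vary with diet, and the contrast with non-eaters remains valid for that purpose as long as she names it.

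I also wonder whether readers will infer that walnuts are special because only their interval excludes one. Treating the estimates as independent, I get a rough interval of 0.45 to 1.25 around that 0.75. The shared reference would narrow it somewhat, but these figures do not establish a difference between nut types. That limits what she can add, without changing her planned estimate.

Finally, I consider what the recalls measure. One or two days will miss occasional walnut eaters, and walnuts hidden in dishes may go unrecorded. This probably blurs the groups more than it creates a difference, and describing the exposure as reported consumption covers it.

So I would report the adjusted odds ratio of 0.6, and write: "Among US adults, those reporting walnut consumption on up to two 24-hour recalls had lower odds of clinically relevant depressive symptoms (PHQ-9 score of at least 10) than those reporting no nuts (survey-weighted odds ratio 0.6, 95% confidence interval 0.4 to 0.9), in a cross-sectional analysis adjusted for age, sex, race, body mass index, alcohol, smoking, income and marital status."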